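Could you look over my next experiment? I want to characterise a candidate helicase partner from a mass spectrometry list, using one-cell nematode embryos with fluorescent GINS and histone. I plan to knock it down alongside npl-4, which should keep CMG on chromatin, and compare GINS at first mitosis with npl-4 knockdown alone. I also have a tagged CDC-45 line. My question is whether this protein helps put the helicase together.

Begin your recordings at meiosis II and keep each embryo in view through mitosis. A mitotic image alone can mislead you. In C. elegans zygotes, SLD-2 activates CMG after GINS and CDC-45 recruitment, but removing it can still leave little mitotic CMG, possibly through instability of inactive helicases or formation of fewer complete ones.

Verify your knockdown, and add SLD-2 and DNSN-1 depletions, both with npl-4 RNAi, as examples of failed activation and failed assembly respectively.

If your candidate gives early GINS that has disappeared by mitosis, set the mitotic measurement aside and try scoring the female pronucleus while its chromosomes remain condensed. Activation failure prolongs that stage, probably because unwinding drives decondensation. GINS lingering through the delay indicates an activation problem, which you should confirm with your CDC-45 line and reduced early EdU labelling. Expect SLD-2 depletion to leave roughly a quarter of normal incorporation, although poor labelling also accompanies assembly failure.

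Propose an assembly role only if GINS is missing from those early chromosomes too and licensing is intact.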